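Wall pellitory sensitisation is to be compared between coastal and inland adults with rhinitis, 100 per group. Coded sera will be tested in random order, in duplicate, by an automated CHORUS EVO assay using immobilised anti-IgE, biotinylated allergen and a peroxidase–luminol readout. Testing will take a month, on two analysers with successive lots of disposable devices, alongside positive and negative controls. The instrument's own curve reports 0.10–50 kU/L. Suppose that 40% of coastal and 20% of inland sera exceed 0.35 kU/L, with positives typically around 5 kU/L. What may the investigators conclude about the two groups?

The obvious reading is that wall pellitory sensitisation is about twice as common in the coastal group. With 40 of 100 positive against 20 of 100, the difference is 20 percentage points, with a rough 95% confidence interval of 8 to 32 points and a p value of about 0.002. Chance is an unlikely explanation.

A month of testing on two analysers with successive lots raises the possibility that the same serum would read differently between runs. To create this result, such shifts would have to fall mainly on one group and carry many sera across the cut-off. The sera were coded and tested in random order, so both groups should share the days, lots and instruments about equally. Typical positives, at 5 kU/L, are also about fourteen times the threshold, and even a twofold error would leave them clearly positive. A few borderline sera might change category, but they would do so in both groups, and the controls would reveal a gross failure. Run variation cannot plausibly supply twenty extra coastal positives.

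The straightforward reading therefore holds. Among these adults with rhinitis, IgE sensitisation to wall pellitory is more prevalent on the coast, at 40% against 20%, a prevalence ratio of about two. This describes sensitisation, without establishing that the pollen causes each person's symptoms, and the investigators can report it as a real difference between their groups.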